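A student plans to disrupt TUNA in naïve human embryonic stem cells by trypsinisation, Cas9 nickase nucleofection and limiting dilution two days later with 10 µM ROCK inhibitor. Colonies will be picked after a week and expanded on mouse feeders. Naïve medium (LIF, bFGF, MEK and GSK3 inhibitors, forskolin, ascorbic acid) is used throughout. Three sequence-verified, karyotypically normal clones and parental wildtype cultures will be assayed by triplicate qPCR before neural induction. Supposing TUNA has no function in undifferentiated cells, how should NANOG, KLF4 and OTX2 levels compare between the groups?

Let's follow the cells from the parental dish to the RNA tube. The edited ones experience trypsin, nucleofection, DNA nicking and growth from a single cell, while the parental cells skip most of that. Could this push the clones towards the primed state? We would then see lower KLF4, somewhat lower NANOG and higher OTX2, without TUNA being responsible.

For that to matter, the shift would have to persist through a week of colony growth and further weeks of expansion, across independent clones. Yet the medium maintaining their state is present throughout, naïve cells tolerate single-cell passaging comparatively well, and ROCK inhibitor helps them through the bottleneck. Acute stress transcripts turn over long before harvest, and cells that begin differentiating tend to be left behind when we pick and expand compact colonies. A lasting shared shift is therefore unlikely.

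Cloning also samples just one cell from a variable population, so each clone may retain its own expression quirks. Normal karyotypes remove one major source of these. What remains should mostly be modest scatter, with no strong reason to produce a coordinated primed signature in all three.

Finally, we follow the RNA into the qPCR. Mouse feeders contribute some, and could distort normalisation if the reference primers amplify mouse transcripts and feeder carryover differs between groups. With human-specific primers and cultures harvested under the same conditions, that contribution is small.

If TUNA has no function in undifferentiated cells, we expect NANOG, KLF4 and OTX2 to be about the same in the edited clones and parental wildtype. Both groups should retain NANOG and KLF4 expression, with OTX2 at the low level characteristic of this line in this medium. Individual clones may differ by up to roughly twofold, but we should see no consistent shift towards priming.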